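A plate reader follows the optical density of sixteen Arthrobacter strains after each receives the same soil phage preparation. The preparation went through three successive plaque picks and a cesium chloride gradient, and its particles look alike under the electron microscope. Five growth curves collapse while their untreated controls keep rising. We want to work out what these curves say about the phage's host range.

A growth curve collapses whichever phage in the inoculum causes the lysis. With phages A and B present, the observed range therefore combines A's hosts and B's hosts. Assigning it to A requires excluding B, yet look-alike phages can stay together through three plaque picks and banding, at an unknown frequency. So the five strains describe the stock until its genomes are counted. Sequence nuclease-treated particles deeply and assemble all clean reads de novo. One genome explaining essentially all viral reads supports one phage. If several appear, screen fresh plaques by genome-specific PCR, then propagate, resequence and retest any carrying only one.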